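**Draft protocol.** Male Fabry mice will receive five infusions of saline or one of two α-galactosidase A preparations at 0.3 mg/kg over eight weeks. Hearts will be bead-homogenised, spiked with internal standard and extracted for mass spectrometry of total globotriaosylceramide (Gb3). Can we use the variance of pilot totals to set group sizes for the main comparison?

**Comments.** Sizing a study on a sum is risky if part of that sum won't follow the rest, because the effect gets diluted. An antibody that detects both mature and immature enzyme can likewise miss a brain's loss of the mature form. In Fabry mouse kidney, hydroxylated Gb3 resists treatment and narrows the ratio between preparations, making the non-hydroxylated class the proper comparator.

You are extracting heart, which in these mice lacks that resistant pool. Total Gb3 tracks the response adequately, so proceed.

1. Normalise each pilot total to internal standard and protein.
2. Calculate group sizes from the variance of the logged totals and the smallest ratio worth detecting.
3. Compare the preparations on total Gb3.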